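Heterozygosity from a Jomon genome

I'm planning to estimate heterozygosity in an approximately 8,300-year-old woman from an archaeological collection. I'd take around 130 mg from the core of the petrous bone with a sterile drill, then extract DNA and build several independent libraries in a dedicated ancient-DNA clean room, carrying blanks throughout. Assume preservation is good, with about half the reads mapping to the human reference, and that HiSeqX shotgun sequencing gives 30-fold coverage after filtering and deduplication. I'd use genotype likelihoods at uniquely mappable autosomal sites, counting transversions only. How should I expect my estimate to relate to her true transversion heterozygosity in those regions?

Counting only transversions removes the main ancient-DNA artefact, since cytosine deamination produces C-to-T and G-to-A changes. It would not remove alleles from excavators or curators, which could inflate heterozygosity if abundant. Here, however, you are sampling the protected core of a dense bone that is rich in its own DNA, and working in a clean room, so modern human reads should be around a percent or less. At 30-fold coverage, 1% contamination averages only 0.3 reads per site, whereas a true heterozygote has about 15 reads for each allele. Genotype likelihoods separate those cases easily, and the routine mitochondrial contamination estimate will document the level.

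Your estimate should therefore closely match her true transversion heterozygosity in those regions, probably within a few percent as a rough expectation. Sampling error will be small with so many sites, and this depth leaves little allele dropout or effect of reference bias. The value will be roughly a third of all-substitution heterozygosity, so compare it with other genomes using the same transversion filter and regions.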